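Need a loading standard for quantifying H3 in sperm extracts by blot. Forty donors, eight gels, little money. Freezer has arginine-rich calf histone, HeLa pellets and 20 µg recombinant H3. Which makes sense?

Use the recombinant H3. A curve of 5, 10, 20, 40 and 80 ng on all eight gels takes only about 1.2 µg.

- Freeze single-use aliquots in sample buffer in low-binding tubes, and run a pilot to find the linear range.
- Include a pooled sperm extract on every gel to track variation between blots.
- Load equal sperm numbers and remove somatic cells first, since their histones can swamp the signal.
- Reduce thoroughly, transfer to a 0.2 µm membrane, and use a C-terminal pan-H3 antibody so tail modifications don't affect binding.

The calf histone is a mixture that can be mostly H4, H2A and H2B, so treating its weight as H3 would inflate your donors' values. It makes a cheap backup once you've calibrated that lot against the recombinant. HeLa extract is best kept as a positive control.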